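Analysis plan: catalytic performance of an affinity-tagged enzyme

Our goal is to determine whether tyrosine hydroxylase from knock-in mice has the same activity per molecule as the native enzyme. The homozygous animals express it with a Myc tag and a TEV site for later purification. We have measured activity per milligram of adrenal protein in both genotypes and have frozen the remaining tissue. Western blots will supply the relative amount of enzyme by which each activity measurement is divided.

The denominator is the main risk in this analysis. A short tag can spread a band and reduce its apparent intensity without any loss of protein. If the blot registered only half of the tagged enzyme, its activity per molecule would appear doubled. Using an epitope far from the tag does not guarantee equal detection, so enzyme amounts will come from samples whose tag has been removed.

1. We will select an antibody recognizing the part of the enzyme that remains after TEV cleavage.
2. Reserved tissue will be extracted cold, in buffer free of SDS and cysteine-alkylating inhibitors, to keep the protease active.
3. Each extract from either genotype will provide a protease aliquot and a mock aliquot, incubated side by side.
4. Pilot digests will begin at a 1:50 mass ratio of TEV to protein, at pH 8 with 1 mM DTT, for one hour at 30°C. We will raise the dose or duration until the enzyme has no Myc signal and migrates as a single band close to wild type.
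5. Finished reactions will be denatured, with all four conditions sharing each gel. Densitometry will cover the complete band region, including any smear, and be adjusted for loading.
6. Mock and cleaved samples will each yield a ratio R of mean knock-in to mean wild-type signal, with a confidence interval across animals. A low R that returns to about one will be attributed to detection. One that remains low will be treated as a probable reduction.
7. Relative activity per molecule will equal the knock-in/wild-type activity ratio from the original, undigested assays divided by the cleaved R. Its interval will come from resampling animals.

We will accept this estimate only if protease leaves wild-type blot signal unchanged and adrenal immunostaining for the native enzyme agrees. The artifact has been characterized in only one protein, so no borrowed correction factor will be applied.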